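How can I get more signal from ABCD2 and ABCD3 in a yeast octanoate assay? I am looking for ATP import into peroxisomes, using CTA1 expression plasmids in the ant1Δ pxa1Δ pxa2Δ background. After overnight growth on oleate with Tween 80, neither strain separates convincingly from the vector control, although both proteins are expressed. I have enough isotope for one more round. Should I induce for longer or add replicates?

The customary fix is stronger oleate induction, but that keeps supplying the likely competitor. Both transporters accept oleoyl-CoA, which apparently interferes with their carrying ATP. Extra replicates will not remove it.

Switch to ethanol, which supports adequate β-oxidation. Following at least 24 hours in selective 0.5% glucose, culture overnight at 28°C in 2% ethanol, 6.7 g/L yeast nitrogen base, 1 g/L yeast extract and 25 mM potassium phosphate at pH 6, plus supplements. Drop both oleate and Tween 80, which is another oleate source.

Wash the cells and assay them without glucose at an OD600 of 0.1, using 10 µM labelled octanoate for one hour at 28°C. Sum the labelled CO₂ and acid-soluble products per cell per unit time. Your vector control must come from ethanol too.

Save some isotope for cultures with oleate added back, where the gain should fall. That check is worthwhile because the mechanism is inferred from intact cells, and changing carbon source has other effects. Before claiming ATP import, verify it with a peroxisome-targeted ATeam sensor, as octanoate activation also depends on CoA.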